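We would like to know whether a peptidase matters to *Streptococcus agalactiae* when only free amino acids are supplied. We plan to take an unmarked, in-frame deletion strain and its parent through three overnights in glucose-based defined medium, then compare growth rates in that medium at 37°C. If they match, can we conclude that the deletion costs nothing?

Disrupted expression of downstream genes is the usual objection, but your in-frame design largely answers it. My concern is the long propagation before the comparison, during which a faster-growing minority can displace the cells you meant to test. Hamster cells lacking heparan sulfate, for example, can be overtaken by cells of unknown origin that make it, until mutant and parent cultures behave alike.

Your three overnights offer such an opening to both strains. If fitter variants spread, a real cost could be masked, so matching rates would be inconclusive.

Specifically, defined medium can enrich *S. agalactiae* for mutants of the fatty acid synthesis repressor FabT within one to three cultures. Grow three colonies of each strain overnight in Todd Hewitt instead, subculture in it to an OD600 of about 0.4, and save pellets. Wash twice and start the assay at about 0.05, leaving the first one or two doublings out of the fit. Before interpreting equal rates, sequence *fabT* from the pellets and whole endpoint populations, looking for mixed peaks.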